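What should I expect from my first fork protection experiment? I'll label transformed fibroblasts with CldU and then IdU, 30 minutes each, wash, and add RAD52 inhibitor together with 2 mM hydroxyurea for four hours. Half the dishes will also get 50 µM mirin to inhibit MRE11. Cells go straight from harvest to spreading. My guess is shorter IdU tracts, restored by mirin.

People usually fear that the drug will slow synthesis during labelling, but yours arrives after both pulses. The catch is that you're measuring how far a signal extends, and when two overlapping things carry it, the longer one sets the answer.

A reversed fork's arm contains two labelled strands, and under RAD52 inhibition MRE11 seems to take just one. So expect little or no shortening, which you could mistake for healthy forks. Mirin may even shorten the tracts.

To see the degradation, you must get rid of the remaining strand with S1 nuclease before spreading. Double your dishes, permeabilise for 5–10 minutes in buffer containing 0.5% Triton X-100, and wash. Give one set 20 U/mL S1 and the other S1 buffer alone, for 30 minutes at 37°C. The evidence is too slim to promise an effect size, but the digested set is where your guess should hold, with tracts shorter than digested vehicle controls and rescued by mirin.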